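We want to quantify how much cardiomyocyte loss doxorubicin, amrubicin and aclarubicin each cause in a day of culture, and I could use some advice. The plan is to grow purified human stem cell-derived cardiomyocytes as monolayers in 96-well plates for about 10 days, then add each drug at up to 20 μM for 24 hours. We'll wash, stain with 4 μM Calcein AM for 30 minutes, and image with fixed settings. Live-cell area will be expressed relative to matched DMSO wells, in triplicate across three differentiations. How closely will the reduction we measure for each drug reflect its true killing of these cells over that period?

Calcein signal requires esterase activity and an intact membrane, and your number is the area bright enough to pass a threshold. Dead cells lose the dye or wash away, so either fate registers as loss.

Anthracyclines are themselves fluorescent and remain in cells after washing, so with no living cells at all, drug-loaded remnants could still give some green signal. To hide killing, they would have to cross a threshold set for cells loaded with 4 μM Calcein AM. Calcein is far brighter, and doxorubicin emits mainly at longer wavelengths and is quenched on DNA, so this is unlikely with a bandpass filter and short exposures. The three drugs' spectra differ, so confirm it with top-dose wells lacking calcein.

Area also responds to cell size. Survivors that retract will exaggerate loss, while those spreading into gaps will hide it. Over one day in an established, barely dividing monolayer, I would expect this to blur differences of roughly 10–20%, but not to mimic or conceal extensive death. A count of Hoechst-stained nuclei within calcein-positive cells would help with close comparisons, provided they remain visible despite competition from the drugs.

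An inactive preparation could make a drug look safe, but all three enter cells and act directly, and 20 μM is well above their usual active concentrations in tumour cells. Properly stored stocks would have to lose most of their potency to become inert. Amrubicin does gain potency on conversion to amrubicinol, but limited conversion would mean less actual killing in the well, which your assay would correctly report.

The measured reduction should therefore track true 24-hour killing reasonably closely for all three drugs, well enough to give dose responses and distinguish substantial differences. I would expect clear loss with doxorubicin at the upper doses. Little reduction with either analogue would mean little death that day, without excluding delayed toxicity.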